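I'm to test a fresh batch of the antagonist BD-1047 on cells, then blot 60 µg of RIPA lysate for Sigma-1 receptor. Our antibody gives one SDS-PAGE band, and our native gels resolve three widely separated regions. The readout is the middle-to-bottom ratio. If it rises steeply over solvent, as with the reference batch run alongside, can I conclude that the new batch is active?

I'm relying on a label outside the format that showed it to be selective, so it might mark other things as well. Neuronal markers do that in RB1-deficient retinal organoids, where they also stain dividing cone precursors. Here the likely stranger is the top band, which at this load can persist in knockout cells and inflate any oligomer estimate that includes it.

To mislead me, though, it has to enter my arithmetic. It may well be on the membrane, but it appears in neither term of my ratio, and it lies too far away to spill into the middle. Movement from bottom protomers to middle oligomers is exactly what this antagonist should cause. I'll run the test as written and, if the ratio climbs, record the batch as active.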